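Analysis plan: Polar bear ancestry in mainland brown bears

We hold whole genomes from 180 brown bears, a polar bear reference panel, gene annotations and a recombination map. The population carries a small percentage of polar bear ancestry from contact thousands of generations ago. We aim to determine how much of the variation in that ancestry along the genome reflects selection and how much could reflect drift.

Our first priority is to establish usable resolution. With old, rare ancestry, callers tend to agree weakly across tens to hundreds of kilobases and strongly only beyond several megabases. Averaging more bears cannot restore consistently missed tracts. Moreover, longer tracts in low-recombination regions are easier to find, so a single finely windowed map could yield a correlation of the wrong sign.

1. We will run three callers, deriving frequencies from mean posteriors and from several posterior thresholds wherever possible.
2. We will interpolate ancestry and recombination onto an evenly spaced grid, using genetic distance for any timing questions. Extreme recombination estimates will be capped, or rates log-transformed if highly variable.
3. Each chromosome will undergo a maximal overlap Haar wavelet transform, because ordinary windows confound scales.
4. At each scale, we will calculate variance as the mean squared coefficient, and correlation ρ between paired signals' coefficients. Chromosomes containing that scale will be weighted by length, with uncertainty from a chromosome jackknife.
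5. We will first compare ancestry maps pairwise. The megabase expectation rests on thin evidence without ground truth, so these comparisons will determine which scales we interpret in bears.
6. We will then compare every map with recombination. Each scale contributes ρ√(pq) to the overall correlation, where p and q are its shares of the two signals' variances. Among-chromosome and leftover scaling terms complete the total.
7. We will infer selection only from results stable across callers and thresholds, after examining gene density as a confounder. Negative fine-scale correlations will be reported as suspected artifacts, although a true reversal of selection cannot be excluded.

Because drift has no systematic association with recombination, ρ² at dependable scales will serve as a rough lower bound on the share of ancestry variance due to selection. We will note that agreement cannot exclude biases common to all callers.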